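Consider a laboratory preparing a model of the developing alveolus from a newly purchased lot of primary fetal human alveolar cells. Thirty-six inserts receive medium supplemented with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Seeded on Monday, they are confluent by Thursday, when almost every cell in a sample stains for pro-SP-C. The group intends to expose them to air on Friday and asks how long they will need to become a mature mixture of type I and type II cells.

The nearly universal pro-SP-C staining, only three days after seeding, is the telling detail. Immature fetal cells express this protein and SP-B alongside podoplanin and aquaporin 5, so the signal does not show that a type II population is established. Thursday's layer is largely type I-like. Cells bearing the type II marker HTII-280 collect on its surface later, and submersion favors their accumulation. A Friday airlift would therefore yield fewer of them.

The culture should instead pass through two stages.

**Build the population.** After plating at 50,000–60,000 cells/cm² on growth factor-reduced Matrigel, maintain medium on both sides of the membrane for 14 days. Replace it at intervals of two to three days, retaining all seven supplements, because submersion alone is insufficient. Type II cells typically approach a tenth of the total during the second week and dwindle if left submerged through the third.

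**Mature the layer.** Empty the upper chamber on day 14 and supply the same medium basally for another 7–14 days. The established type II cells persist, the layer becomes more compact, and junctions and microvilli develop further. Where a deadline requires it, each stage can be shortened to seven days.

Because this lot is new, its timing should be verified. Sacrifice submerged inserts on days 3, 7, 14, and 21, using HTII-280 to identify type II cells and HTI-56 to identify type I cells. Then apply this formula:

Type II percentage = 100 × HTII-280+ cells / total nuclei.

The airlift belongs where this value stops climbing. Counts per unit area confirm that any rise is a true gain. At harvest, examine junctions and phosphatidylcholine against age-matched early-lifted and continuously submerged controls.

Support for these exact days is slender, and they should not be assumed for other media or for adult, rodent, or stem cell-derived cultures.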